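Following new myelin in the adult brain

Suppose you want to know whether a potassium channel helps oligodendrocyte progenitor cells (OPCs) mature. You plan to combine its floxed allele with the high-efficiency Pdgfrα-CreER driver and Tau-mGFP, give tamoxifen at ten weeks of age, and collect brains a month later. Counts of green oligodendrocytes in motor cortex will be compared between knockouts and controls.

A quick count would mistake widespread GFP for new oligodendrocytes. Although reportedly OPC-specific with Rosa26-YFP, this driver labels too broadly with Tau-mGFP for individual cells to be identified, for unknown reasons. The problem is known from one adult colony, so pilot your pairing against vehicle-treated littermates before breeding cohorts. Trace with the separate, less efficient Pdgfrα-CreERT2 line, which labels a countable subset. Its incomplete deletion can dilute a phenotype, so confirm production using the efficient driver without Tau-mGFP: label dividing OPCs with EdU, then compare densities of EdU-positive, CC1-positive oligodendrocytes.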